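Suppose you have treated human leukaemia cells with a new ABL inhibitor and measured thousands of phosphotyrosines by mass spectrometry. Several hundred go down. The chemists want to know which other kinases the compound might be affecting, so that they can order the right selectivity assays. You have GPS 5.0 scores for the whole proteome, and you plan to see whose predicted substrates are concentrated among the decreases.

The usual move is to keep only the most confident predictions, and its flaw is that different models can be confident about the same sites. Take GPS 5.0 tyrosine kinases from a 15% false-positive rate down to 4%, and their sets become more alike, even for distant relatives. Inhibiting one kinase could then look like inhibiting many.

So measure before you choose. On known phosphosites, make the sets at 15%, 9% and 4%. For each pair, ask what fraction of the sites in either set belongs to both. That is the Jaccard index. Count the kinases that reach about one half with any partner, and take the cutoff with the smallest count that still covers enough sites. Expect 15% here, but measure afresh for other predictors and kinase classes.

Why does this happen? Training may favour well-studied sites, though that remains a hypothesis. You can probe it by checking whether sites recorded in more databases collect more kinases at 4%.

Now run your enrichment, and give the chemists any strongly overlapping kinases as a group for their assays to resolve.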